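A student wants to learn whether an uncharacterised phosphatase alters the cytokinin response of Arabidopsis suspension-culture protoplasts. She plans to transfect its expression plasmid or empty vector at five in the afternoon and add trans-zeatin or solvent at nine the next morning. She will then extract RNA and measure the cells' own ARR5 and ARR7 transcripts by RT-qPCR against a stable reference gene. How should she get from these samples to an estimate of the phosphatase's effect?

Keep the sixteen-hour rest, and compare each treated sample with a mock sample from the same transfection. The calculation follows from how the signal is generated.

First, each PCR cycle multiplies the product by about two, provided the primers are efficient. The starting amount of a transcript is therefore proportional to 2^(−Ct), where Ct is the cycle at which fluorescence crosses the threshold.

Second, samples differ in RNA input. Dividing by the reference transcript cancels that difference, so relative abundance is 2^(−ΔCt), where ΔCt = Ct(target) − Ct(reference).

Third, induction is treated abundance divided by mock abundance. This equals 2^(−ΔΔCt), where ΔΔCt = ΔCt(treated) − ΔCt(mock).

Fourth, the phosphatase's effect is the induction with its plasmid divided by the induction with empty vector. Calculate this separately for ARR5 and ARR7, and estimate uncertainty on the Ct scale from independent transfections.

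These ratios are useful only if the cells still respond well when hormone arrives. That would be a concern if the readout were light from a transfected ARR5 luciferase plasmid. In these protoplasts, an overnight wait raises that reporter's background and sharply cuts its induction. One would start reading at about six hours, enlarge the response with ARR2, and test the phosphatase both with and without ARR2, which hides some inhibitors.

Here, however, the quantity entering the equations is RNA from the native genes. Those transcripts are as inducible at sixteen hours as at six, so an earlier start would recover no lost response. Added ARR2 raises their baseline, which is the denominator in the third step, and makes them less inducible.

She should therefore transfect at five, omit ARR2, treat at nine, harvest all samples after the same exposure, and analyse them by the ordinary ΔΔCt calculation.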